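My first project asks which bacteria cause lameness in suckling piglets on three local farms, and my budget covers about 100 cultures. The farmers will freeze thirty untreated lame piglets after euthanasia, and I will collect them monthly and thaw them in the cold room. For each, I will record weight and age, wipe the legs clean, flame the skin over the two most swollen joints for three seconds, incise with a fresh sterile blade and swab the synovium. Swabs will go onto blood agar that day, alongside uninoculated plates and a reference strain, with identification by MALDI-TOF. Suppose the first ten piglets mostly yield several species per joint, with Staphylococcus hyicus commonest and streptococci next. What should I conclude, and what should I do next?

Several species in one joint makes me uneasy, because infection arriving through the blood usually has one dominant organism. Staphylococcus hyicus and streptococci can both cause piglet arthritis, but they also live on piglet skin. Wiping and three seconds of flame may not sterilise a cold, wet, creased leg, and my blade then passes through that skin into the joint. I could get these very plates from joints that were sterile.

Contaminated agar is unlikely if my uninoculated plates are clear, and misidentification is unlikely if the reference strain comes out correctly. Neither control touches the carcass, though, so neither tests my sampling. Freezing could kill fragile pathogens and distort the ranking, but would not itself add species. Spread after death could, although I would expect more gut organisms. True mixed infection through knee abrasions remains possible, and twenty more piglets sampled identically would not separate it from carry-over.

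A normal-looking joint from the same animal would help. Similar mixtures there would point to sampling or spread after death, whereas heavy growth of one organism confined to swollen joints would support infection. Septicaemia could seed a normal joint too, but should give a nearly pure culture. I have used twenty cultures, so three for each remaining piglet brings me to eighty, leaving room for laboratory controls.

For now I will name no cause and treat the first ten piglets as probably contaminated. From the next one, I will peel the skin back, sear the exposed capsule and open it with fresh instruments. I will also sample one normal joint per piglet in exactly that way, comparing species and amount of growth. After five piglets, I will continue if the normal joints are essentially clean, and otherwise stop to fix the sampling before spending more.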